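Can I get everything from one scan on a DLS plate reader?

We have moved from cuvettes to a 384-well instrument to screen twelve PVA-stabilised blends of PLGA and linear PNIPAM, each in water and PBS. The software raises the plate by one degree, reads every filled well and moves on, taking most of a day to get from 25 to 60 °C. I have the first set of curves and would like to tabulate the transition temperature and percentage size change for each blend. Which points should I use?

That scan can locate the transitions, but the size changes need their own run. Uncrosslinked PNIPAM particles finish smaller when they pass through the transition quickly. Reading every well at every degree makes your heating extremely slow, so a blend capable of halving its diameter might lose less than a tenth. In water, extra time at 60 °C will not close that gap.

1. Match concentrations across wells, and take five readings about ten seconds apart at 25 °C. Look for volume peaks at 10–25 nm, which suggest free polymer.
2. Put a probe in a spare filled well and see whether the liquid can heat at about 10 °C/min or faster. If it cannot, use a cuvette in a preheated holder.
3. Go directly to 60 °C and record the achieved rate. Allow about 30 seconds, or longer if the water samples drift, then take five readings.
4. Run only a few wells at once. In PBS, hot PNIPAM can aggregate for hours, so wells read last could look larger simply because they waited. Read them promptly beside their water controls. How these particular blends behave in salt is not established.
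5. Cool to 25 °C, check that the distributions recover, and complete three to five cycles. Replace PBS samples that fail to redisperse.
6. For future transition scans, separately step by 1 °C from 30 to 36 °C, then visit 38, 40 and 60 °C. The effective rate is the step divided by all ramping, holding and plate-reading time.
7. Where the programmes disagree, run continuous ramps from 0.1 °C/min to your maximum, resetting at 25 °C. Fit hot diameter = a − b·log₁₀(rate) for each blend.

Tabulate 100 × (1 − hot diameter/cold diameter) from the jumps, alongside rate, weighting, medium and time since heating. Some PVA-poor blends may barely respond even then.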